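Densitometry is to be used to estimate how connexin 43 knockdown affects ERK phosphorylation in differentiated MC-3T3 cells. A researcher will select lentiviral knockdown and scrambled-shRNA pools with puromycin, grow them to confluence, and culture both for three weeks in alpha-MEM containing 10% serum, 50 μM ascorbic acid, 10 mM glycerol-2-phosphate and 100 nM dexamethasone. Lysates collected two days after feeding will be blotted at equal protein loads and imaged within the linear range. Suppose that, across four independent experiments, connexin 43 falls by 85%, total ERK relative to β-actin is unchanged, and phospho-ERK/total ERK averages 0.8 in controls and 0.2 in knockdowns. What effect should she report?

The signal begins as phosphate on ERK in cells cultured for three weeks. Pools can lose knockdown over that time, but the measured 85% depletion shows that these have not. Two days after feeding, the acute serum response has passed, so the measurement reflects sustained phosphorylation.

At lysis, ERK could remain trapped in the collagenous, possibly mineralised matrix, or lose its phosphate to phosphatases. Incomplete extraction would largely remove both forms together and cancel in the ratio, and unchanged total ERK relative to actin gives no sign of selective loss. Dephosphorylation, or adsorption of phospho-ERK to mineral, would have to remove an extra three quarters of it from knockdown lysates in four experiments. That is implausible with matched lysis and ordinary phosphatase inhibition. Both forms then transfer essentially alike, and linear imaging preserves their relative signals.

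She should report that connexin 43 knockdown lowered phospho-ERK/total ERK by 75%, from 0.8 to 0.2, relative to scrambled controls, with total ERK unchanged. These are relative band ratios rather than fractions of ERK phosphorylated. The fourfold reduction applies after three weeks in osteogenic medium and includes any effect mediated through altered differentiation.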